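An immunologist would naturally assume that a cell bearing CD3 is a T cell. Yet natural killer cells collect this protein when they touch activated T cells in culture. Sorting by CD3 then misclassifies them, however many samples are run, unless they are identified independently.

Secretion assays have a related weakness. Each cell sits in a tiny open particle that traps its antibody, but during loading some antibody drifts into other particles. Idle cells appear to secrete unless a soluble blocker intercepts it.

Both signals persist away from the cells that made them, giving an error that replication cannot average out.

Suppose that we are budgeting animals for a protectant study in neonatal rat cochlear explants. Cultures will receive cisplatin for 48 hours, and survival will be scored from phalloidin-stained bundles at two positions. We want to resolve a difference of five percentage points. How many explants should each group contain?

That calculation needs a trustworthy count first. A bundle, like borrowed CD3 or stray antibody, can be scored where its parent cell is absent. In neonatal mouse explants, cisplatin decapitates hair cells and leaves their bundles, whereas gentamicin does so rarely enough for surface counts to suffice. We should suspect the same in rats, where extra explants would only make an inflated survival estimate more precise. As nothing is drifting, a blocker is no help.

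1. Run a pilot of control, cisplatin and protected cultures, stained with phalloidin and for myosin VIIa.
2. Inspect single planes along matched 220 μm stretches, counting only bundles attached to bodies as intact.
3. Record bundles without bodies and bodies without bundles separately.
4. Calculate group sizes from the variation in intact counts between animals, and apply the same counting rule in the full study.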